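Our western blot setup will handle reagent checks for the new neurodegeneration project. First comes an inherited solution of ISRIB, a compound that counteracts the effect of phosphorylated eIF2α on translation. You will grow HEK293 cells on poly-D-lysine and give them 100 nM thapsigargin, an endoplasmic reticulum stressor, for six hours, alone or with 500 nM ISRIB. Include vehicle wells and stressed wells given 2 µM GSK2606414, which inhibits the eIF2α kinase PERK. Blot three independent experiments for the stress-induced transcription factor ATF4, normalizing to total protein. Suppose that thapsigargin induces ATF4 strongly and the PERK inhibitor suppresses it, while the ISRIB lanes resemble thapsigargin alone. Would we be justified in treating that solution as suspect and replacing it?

The main way to blame a good solution unfairly would be to overwhelm it. ISRIB stabilizes the active form of eIF2B without stopping eIF2α phosphorylation, so if enough phosphorylated eIF2α accumulates, ISRIB loses its effect while a PERK inhibitor still works. That would give your pattern. However, 100 nM thapsigargin in HEK293 cells is an ordinary condition in which ISRIB suppresses ATF4, and 500 nM is far above its half-maximal concentration of roughly 5 to 30 nM. Suppression might be incomplete, but you should see a clear reduction.

The six hours deserve a thought because the cells adapt during treatment. ATF4 messenger RNA rises, which could sustain some protein, while GADD34 feedback promotes eIF2α dephosphorylation and is itself weakened by ISRIB. Still, ATF4 protein turns over quickly and depends on continued preferential translation. With ISRIB present from the start, these adjustments are unlikely to erase the whole difference between the lanes.

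Cell loss or a poor blot could also mislead you, but poly-D-lysine helps retain stressed cells, and total protein normalization handles loading differences. Strong induction over vehicle, together with suppression by GSK2606414, shows that you can detect both a rise and a fall. That inhibitor can hit other kinases at 2 µM, but this hardly undermines its role here, since thapsigargin induces ATF4 mainly through PERK. Three independent experiments make a single dosing slip an unlikely explanation.

That leaves the material in the tube. ISRIB has limited solubility and can precipitate from a stored stock, and an inherited solution may also have the wrong concentration or identity. Your blot would not distinguish those faults, but each would be a reason to stop using it.

Yes, you would be justified in treating the solution as suspect and replacing it. I am fairly confident that working ISRIB would visibly lower ATF4 under these conditions, and your controls are sufficient for that practical decision. Run the check as planned.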